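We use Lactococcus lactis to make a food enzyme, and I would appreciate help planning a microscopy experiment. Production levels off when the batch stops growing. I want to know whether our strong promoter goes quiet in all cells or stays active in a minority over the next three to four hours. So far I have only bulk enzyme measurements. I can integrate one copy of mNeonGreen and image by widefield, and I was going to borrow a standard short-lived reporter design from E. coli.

Choose the degradation tag by visibility first, because the usual ASV ending could erase the minority you hope to find. In Streptococcus pyogenes it leaves single-copy mNeonGreen barely detectable by widefield. LDD, commonly regarded as stable, remains visible there and loses around half its fluorescence three hours after translation stops. That makes LDD worth trying, but you must retest it in Lactococcus.

1. Fuse mNeonGreen to the full L. lactis ssrA tag, making LDD and ASV endings. Put these, an untagged reporter and a promoterless control at the same site.
2. Image growing cells in low-autofluorescence medium. Discard variants that do not clearly exceed the promoterless control, however attractive their decay rates.
3. Block translation with an antibiotic your strain is susceptible to, alongside a solvent control. From background-subtracted signal, calculate k = −ln(F(t)/F(0))/t and half-life = ln(2)/k.
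4. Take the mildest tag that fades enough in four hours.
5. Repeat the block at arrest, when decay may differ. Attribute bright cells to continued production only if they exceed the blocked distribution.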